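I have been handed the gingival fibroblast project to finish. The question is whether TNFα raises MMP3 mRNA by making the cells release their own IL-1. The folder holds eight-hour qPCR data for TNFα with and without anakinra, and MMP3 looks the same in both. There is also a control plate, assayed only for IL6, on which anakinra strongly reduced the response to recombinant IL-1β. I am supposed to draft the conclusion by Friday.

That control tells me about IL6, but my claim concerns MMP3. If MMP3 saturates at much less IL-1, leftover signaling could keep it fully induced while IL6 falls tenfold. I need to dilute IL-1β until MMP3 reaches baseline, then titrate anakinra against a dose that fully induces MMP3 and covers what these cells plausibly make. I will repeat the TNFα comparison at a nontoxic concentration that brings MMP3 itself near baseline in that challenge. For Friday, I can only write that adequate blockade is unproven and IL-1 may still contribute.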